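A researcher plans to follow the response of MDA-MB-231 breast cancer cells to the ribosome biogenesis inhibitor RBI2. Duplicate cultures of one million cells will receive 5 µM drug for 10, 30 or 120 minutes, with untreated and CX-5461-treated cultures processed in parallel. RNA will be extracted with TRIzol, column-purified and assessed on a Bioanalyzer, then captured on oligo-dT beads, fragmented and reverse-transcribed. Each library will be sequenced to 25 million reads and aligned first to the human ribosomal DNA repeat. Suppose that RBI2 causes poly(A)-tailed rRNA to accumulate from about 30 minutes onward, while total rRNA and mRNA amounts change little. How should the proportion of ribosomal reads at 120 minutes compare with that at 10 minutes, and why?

Oligo-dT capture normally discards most rRNA because it lacks a poly(A) tail. Once tailed, those molecules are collected alongside mRNA. Since rRNA outweighs mRNA by roughly twentyfold or more, tailing just 1% of it could add material equal to about a fifth of the mRNA pool, with no visible change on the Bioanalyzer.

If this experiment misled you despite good RNA quality, the likeliest hidden step would be bead capture, because some untailed rRNA always carries over and alignment alone cannot distinguish it from tailed rRNA. Carryover commonly contributes a few percent of reads and varies between preparations, so it could obscure a small effect. To mimic your predicted result, though, it would have to rise with RBI2 exposure in both duplicates while sparing the untreated samples processed alongside them. With total rRNA nearly constant and handling the same, there is little reason for that. It should mainly set a background, which your untreated and CX-5461 libraries help you gauge. Reads joining rRNA sequence to untemplated A runs would provide direct confirmation of tailing.

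You should therefore see a higher proportion of ribosomal reads at 120 minutes than at 10 minutes. The 10-minute libraries should resemble untreated ones, with the rise beginning around 30 minutes as tailed rRNA accumulates and competes with a steady mRNA pool for the 25 million reads. The size of the increase depends on how much is tailed, and it reflects more rRNA becoming capturable while total rRNA stays about the same.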